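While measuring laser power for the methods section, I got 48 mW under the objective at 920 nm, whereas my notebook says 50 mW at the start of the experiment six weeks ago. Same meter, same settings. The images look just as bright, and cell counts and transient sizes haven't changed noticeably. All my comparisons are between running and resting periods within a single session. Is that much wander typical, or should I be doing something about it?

That much wander is typical, and you don't need to do anything about it. A 4% change over six weeks is within what you'd expect from small shifts in laser output, alignment, room temperature and how the sensor sits under the objective.

Even if the drop is entirely real, two-photon signal scales with power squared, so it amounts to about 8% less fluorescence, which largely cancels in ΔF/F. Your running and resting periods also share the same power within each session, so slow drift across weeks won't bias that comparison.

Leave the settings alone and write "approximately 50 mW at 920 nm, measured under the objective" in the methods.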